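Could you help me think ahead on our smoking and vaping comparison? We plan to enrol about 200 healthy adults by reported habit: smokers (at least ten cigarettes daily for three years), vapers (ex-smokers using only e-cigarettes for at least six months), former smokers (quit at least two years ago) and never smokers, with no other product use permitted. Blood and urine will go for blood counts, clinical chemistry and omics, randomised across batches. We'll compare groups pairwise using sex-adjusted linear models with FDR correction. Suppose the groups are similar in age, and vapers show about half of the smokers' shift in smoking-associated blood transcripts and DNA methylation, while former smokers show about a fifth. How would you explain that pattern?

The tempting reading is that vaping causes half the disturbance of smoking. But your vapers are all ex-smokers, and they may have stopped only six months ago, whereas your former smokers stopped at least two years ago. Many smoking-associated transcripts recover over months, while methylation fades over years, with some sites persisting for decades. More recent quitters could therefore show half the shift, and longer-term quitters a fifth, even if vaping did nothing. Similar ages, sex adjustment and batch randomisation don't remove that difference.

Occasional unreported smoking among vapers would push the same way. Cotinine can't distinguish it from vaping, so use exhaled carbon monoxide and urinary NNAL. Record quit dates and pack-years, and recruit former smokers who match the vapers on both, since adjustment needs overlapping ranges. Vapers who have never smoked would also help.

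I would read the pattern as compatible with incomplete recovery from smoking. You could only argue for an added effect of vaping if the gap persisted between verified abstainers with comparable smoking histories.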